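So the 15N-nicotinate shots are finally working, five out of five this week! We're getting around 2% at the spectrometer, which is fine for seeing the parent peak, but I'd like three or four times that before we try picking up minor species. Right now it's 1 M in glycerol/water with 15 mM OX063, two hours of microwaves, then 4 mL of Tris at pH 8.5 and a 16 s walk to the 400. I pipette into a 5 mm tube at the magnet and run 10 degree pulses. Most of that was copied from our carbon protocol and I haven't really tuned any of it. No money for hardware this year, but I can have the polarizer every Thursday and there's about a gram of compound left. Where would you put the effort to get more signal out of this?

I'd put the effort into the transfer and dissolution medium first, then the microwave settings. Three or four times is plausible from several modest gains combined.

1. Find out what the walk costs. Compare your usual shot with one held an extra 10 s at low field. If the signal halves, the walk is costing roughly a factor of three, and steps 2 and 3 matter most. If it barely changes, skip to step 4.

2. Try pH 10 to 11 using carbonate, then pH 13 using roughly 0.15 M NaOH, both in ordinary water with about 0.3 mM EDTA. Proton exchange and trace metals can relax ring nitrogens quickly at low field, and Tris becomes less basic when hot. In the closely related nicotinamide, the lifetime can keep improving up to pH 12 to 13, far above the pKa. That may not hold on every setup or for nicotinate, so compare both with your usual shot. Check the delivered pH, and if your chemistry requires it, neutralize inside the magnet just before acquiring, which can cost much of the gain. Degassing is worth trying next. Test D2O before adopting it, since it can shorten nicotinamide's ring T1 in base.

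3. Shorten the trip. Replace pipetting with a syringe and line into a tube already in the magnet, aim for 10 s overall, and borrow a magnetic carrier if possible, though it may add little at high pH.

4. Sweep the microwave frequency, since the 15N optimum generally differs from carbon's, then record a full buildup. Nitrogen can be slow, so two hours may be well short of the plateau. Without solid-state 15N detection, compare two-hour and four-hour shots.

5. Adjust the formulation last. Try 20 to 25 mM OX063 if buildup is slow, or about 1 mM gadolinium chelate, which may raise the solid polarization but increase transfer losses. Retune the microwaves afterwards.

For minor species, the easiest gain is the pulse. Going from 10 to 30 degrees nearly triples the signal per spectrum, at the cost of a shorter time course. For a single snapshot, 90 degrees gives almost six times. Doubling the sample load also helps, provided it dissolves cleanly.

Your gram is enough for about 80 shots at 100 µL, so Thursdays are the real limit. Spend the first on steps 1 and 2 and the second on the microwaves, using one frozen, aliquoted stock throughout.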